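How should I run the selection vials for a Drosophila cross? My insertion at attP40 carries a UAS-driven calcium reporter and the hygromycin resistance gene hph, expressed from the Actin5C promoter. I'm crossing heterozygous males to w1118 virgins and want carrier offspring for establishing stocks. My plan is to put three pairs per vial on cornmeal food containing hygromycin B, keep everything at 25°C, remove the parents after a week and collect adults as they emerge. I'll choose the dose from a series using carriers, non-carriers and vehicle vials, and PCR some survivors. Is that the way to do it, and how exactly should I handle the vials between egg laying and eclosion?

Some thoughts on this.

Half the offspring should inherit the insertion. Because it comes from the father, non-carriers receive no maternal resistance enzyme, while Actin5C should give carriers broad expression early enough to protect them as feeding larvae. The reporter should be largely silent without GAL4. The mothers are sensitive, but adults generally tolerate such drugs better than growing larvae, and poor laying would show against the vehicle vials.

The drug could be lost from the food or avoided. Hygromycin B is fairly stable, so mixing it into food that has cooled to about 55°C should leave it active through larval development. Carriers might conceivably protect their siblings by detoxifying the medium, but Hph works inside cells and needs ATP, making substantial clearance from a lightly populated vial unlikely. PCR of survivors from the actual cross would reveal such escape. A more direct refuge is yeast paste, on which larvae could feed while taking in little drug.

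Timing also works. At 25°C the first offspring emerge at about ten days, so removing parents on day seven keeps generations separate. Three pairs should not cause severe crowding, particularly when half the larvae die young.

The plan is therefore very likely to work as written, using the lowest dose that eliminates non-carriers while giving a good carrier yield. Leave out drug-free yeast supplements, and prepare the selection vials exactly like those in the dose series. Between laying and eclosion, keep them upright and plugged at 25°C and ordinary incubator humidity, tip out the parents on day seven, and otherwise leave them alone. No larval transfer or second dose should be needed. Collect from about day ten, every eight hours or less if virgins are wanted, finishing by about day eighteen, and move the heterozygous survivors to normal food for the stock crosses.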